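Raising an organism artificially can leave it unable to withstand what it would normally survive. I have been reading about heartworm larvae, which keep moving for weeks in culture but are paralysed by much less drug than larvae from a host. Poor development is the probable reason. Testing more cultured larvae would never reveal the gap.

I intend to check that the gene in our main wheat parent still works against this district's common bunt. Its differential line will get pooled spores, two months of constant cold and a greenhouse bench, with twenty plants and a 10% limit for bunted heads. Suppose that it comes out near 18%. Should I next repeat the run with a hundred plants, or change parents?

Both options trust a specimen reared away from its real environment, where weakness is often exaggerated. My seedlings would be the cultured larvae. A bigger run could repeat the error convincingly, and I might abandon a sound parent for a virulent race that isn't there.

With bunt, exceeding 10% indoors does not establish that a gene is overcome in the field. Extended cold probably undermines some resistances, so an indoor repeat cannot separate virulence from environment.

I would keep the parent and record the failure as unconfirmed. Then I would sow the differential outside in autumn, using the same spores, susceptible and resistant checks, and at least two randomized blocks of about 140 plants per plot. I will change parents only if it exceeds 10% in two field seasons.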